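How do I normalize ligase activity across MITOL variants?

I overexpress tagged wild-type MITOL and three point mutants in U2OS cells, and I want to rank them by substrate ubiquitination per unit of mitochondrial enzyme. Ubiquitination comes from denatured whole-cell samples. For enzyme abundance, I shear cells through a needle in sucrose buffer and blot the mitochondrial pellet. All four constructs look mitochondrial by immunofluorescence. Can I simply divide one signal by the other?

Your denominator needs attention first. It is natural to expect a protein with four membrane anchors to pellet almost completely, but a considerable portion of tagged MITOL can escape into the supernatant while you prepare it. That shrinks the denominator and inflates apparent activity. The loss has no known fixed size, so you cannot count on it cancelling between variants.

Make fresh preparations on ice, with NMS-873 in the shearing buffer at an initial 10 µM. This targets p97, which extracts MITOL from damaged mitochondria and may remain active in lysates. Discard nuclei, take a mitochondria-rich pellet at 3,000 × g, and spin what remains at 100,000 × g. Load matching cell equivalents of input, both pellets and final supernatant, probing for MITOL, TOM20, PMP70 and LDH.

For each variant, verify that the three fractions add up to the input, then divide the supernatant signal by their total. Do this with vehicle too, because both the mechanism and the drug's independent value are uncertain.

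Use the first pellet as your denominator once its recovery agrees with your images. If much MITOL remains soluble, estimate mitochondrial abundance by quantitative imaging instead.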